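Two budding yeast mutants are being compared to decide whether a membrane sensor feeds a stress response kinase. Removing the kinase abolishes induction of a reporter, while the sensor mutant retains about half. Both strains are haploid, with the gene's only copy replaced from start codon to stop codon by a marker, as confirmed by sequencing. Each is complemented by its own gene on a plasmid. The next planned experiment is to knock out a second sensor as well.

In a simple model, induction rises with total input, S = aR + B. Here R is the amount of sensor, a is its activity per unit, and B is input from elsewhere. Induction in a mutant can therefore come from either remaining R or B. When an allele spares coding sequence, these are confounded, and a verified protein null must come first. Here the whole reading frame is gone, so R = 0 and S = B. Another input is indicated. Build the double mutant and compare it with both singles, the kinase deletion and wild type.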